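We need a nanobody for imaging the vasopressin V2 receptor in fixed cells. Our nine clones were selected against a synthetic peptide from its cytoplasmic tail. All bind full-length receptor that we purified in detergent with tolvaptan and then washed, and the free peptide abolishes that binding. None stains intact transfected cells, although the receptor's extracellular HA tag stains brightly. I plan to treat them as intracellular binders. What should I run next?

Go straight to staining fixed, permeabilized cells. Your interpretation fits the way these clones were made.

A blank intact-cell stain is ambiguous when nanobodies were selected against whole, detergent-purified receptor and their epitopes are unknown. Some may then bind the outer pocket only with a drug present, often the purification ligand, and they need screening with added ligands. Yours were selected on a cytoplasmic peptide, which also competes away their binding to the full receptor. Tolvaptan had no part in selection, and adding it cannot expose the tail to the outside of a cell.

Fix with 4% paraformaldehyde for 10 to 15 minutes, permeabilize with 0.1% saponin, and block. Apply each nanobody at a starting concentration of 250 nM for an hour, keeping saponin in the staining and wash buffers. Include untransfected cells and a sample with excess tail peptide, and costain for HA.

Favor clones whose signal follows HA and disappears in both controls, then titrate for the best contrast. If all are blank, try another fixative, since fixation can mask an epitope.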